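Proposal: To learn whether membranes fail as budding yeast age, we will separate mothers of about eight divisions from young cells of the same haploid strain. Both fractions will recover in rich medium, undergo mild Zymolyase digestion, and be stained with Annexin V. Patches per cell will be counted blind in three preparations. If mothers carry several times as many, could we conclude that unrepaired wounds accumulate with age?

Review: The argument takes a marker from acute injury experiments and assumes that it means the same thing at another stage of life. A change of setting can bring in other bearers of a marker, whose contribution is then assigned to the intended one. In mice, a genetic scheme for deleting brain microglia also deletes lung macrophages expressing the same genes, so its effects could be blamed on the wrong cells.

Here the other bearer is the bud scar, which exposes phosphatidylserine in untreated yeast. Mothers gain one scar at each division. Your predicted result could thus appear without any wounds, and subtracting the young fraction would not help.

Please counterstain with Calcofluor white, keeping digestion gentle enough to preserve scars, and image each cell's full depth. Omit patches at chitin rings, but include those at chitin spots, or you will discard real damage. Compare the fractions of cells with patches outside scars. Before calling any excess wounding, seek support from DAPI uptake in undigested cells with and without 20 mM EGTA, since repair seems to outrun the dye when calcium is available.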